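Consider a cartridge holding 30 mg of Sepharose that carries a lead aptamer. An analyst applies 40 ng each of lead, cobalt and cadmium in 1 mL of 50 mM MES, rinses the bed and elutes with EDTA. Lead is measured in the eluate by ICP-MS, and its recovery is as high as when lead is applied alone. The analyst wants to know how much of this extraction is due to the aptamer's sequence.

Repeat the extraction in 5 mM MgCl₂ at pH 6.0, washing with 5 mL, with both loading and washing at 4 °C. The reason follows from writing recovery approximately as R = S + B, where S is sequence-dependent retention and B is background on backbone and support. In MES, B is large for divalent metals generally, so R cannot reveal S. A parallel poly-T cartridge estimates B, giving S ≈ R(aptamer) − R(poly-T). Magnesium shrinks B, probably by occupying those sites, so expect roughly 80% against 10%. Lead recovery says nothing about cobalt or cadmium removal, so measure both in every fraction.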